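Pooled editing is meant to tell us which mutations an essential bacterial gene can tolerate: you make thousands and sequence the survivors. Sequence too soon, though, and doomed variants are still there, probably living on reserve enzyme capacity. You have to keep growing them until the losses level off.

Or take milk agar, used to count Pseudomonas colonies that help digest protein. Some clear the milk perfectly well, yet rely on their neighbours for a second enzyme needed for growth. In both cases, clearing the first hurdle gets mistaken for finishing the race.

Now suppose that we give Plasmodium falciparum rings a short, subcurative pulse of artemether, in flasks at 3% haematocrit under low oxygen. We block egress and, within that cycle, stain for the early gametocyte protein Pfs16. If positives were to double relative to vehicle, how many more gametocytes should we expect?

We are judging at the first hurdle again, where future dropouts still count. Pfs16 is our early sequence read or our halo, so predicting twice the gametocytes could be too generous. There might be no extra ones. The related drug dihydroartemisinin can lift same-cycle Pfs16 positivity in treated rings without a detectable gain in gametocytes. Evidence is scant and the mechanism unknown, so with artemether we must check.

After washout, stop asexual multiplication with N-acetylglucosamine. Measure each arm's parasitaemia on day 1, count clearly D-shaped or elongated gametocytes per red cell on day 4, and divide the second number by the first. Until that ratio or an independent reporter rises too, call the increase in conversion unconfirmed.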